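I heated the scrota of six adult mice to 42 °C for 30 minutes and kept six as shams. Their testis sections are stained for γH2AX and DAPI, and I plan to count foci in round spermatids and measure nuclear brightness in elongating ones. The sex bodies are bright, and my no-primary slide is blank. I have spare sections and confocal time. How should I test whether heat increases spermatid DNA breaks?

First find out whether the signal inside your nuclear outlines belongs to chromatin. The developing acrosome lies tightly against the nucleus, and anti-γH2AX may cross-react with it, inflating your scores. This is unconfirmed, and labs disagree about seeing it in round spermatids. Your controls cannot settle it, because omitting the primary also removes cross-reactive staining, and sex bodies show only that the intended target is recognized.

1. Stain the spare sections for γH2AX with DAPI and peanut agglutinin at about 5 µg/mL to mark acrosomes. Exclude bleed-through with well-separated fluorophores, sequential acquisition and single-stain controls.
2. Collect stacks at about 0.3 µm spacing. Read single planes and orthogonal views, since projections merge acrosome and chromatin.
3. Survey every stage in the shams for γH2AX that follows the acrosomal granule, cap or ridge, especially at VIII and X–XI. This check decides how you score.
4. Only at stages with overlap, subtract a dilated acrosome mask from the DAPI mask. Base the dilation on measured blur, which is greater axially. Elsewhere, keep the whole nucleus.
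5. Call a round spermatid positive only for a focus within that region. Start at twice nucleoplasmic background across two planes, and calibrate on untreated and irradiated tissue. Record cells with inseparable signals as unscorable.
6. In elongating spermatids, measure mean background-subtracted intensity in the region. Compare matched steps, because remodeling produces genuine γH2AX at roughly steps 9–12.
7. If you masked, compare each animal's results unmasked, masked and with a wider margin, as these settings need local validation. Report excluded volume and unscorable cells by group. A heat effect that vanishes on masking may be acrosomal.
8. Confirm any remaining difference with an independent γH2AX antibody and TUNEL or comet. If you can obtain H2AX-null tissue, staining that persists there is nonspecific.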